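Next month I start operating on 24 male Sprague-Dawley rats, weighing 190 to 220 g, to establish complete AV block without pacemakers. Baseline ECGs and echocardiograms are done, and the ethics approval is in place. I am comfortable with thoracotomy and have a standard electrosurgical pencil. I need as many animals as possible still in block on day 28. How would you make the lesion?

Most people would push a needle into the node and switch on the current. Unfortunately, the muscle seizes onto the hot metal and splits during removal, and hemorrhage could cost you half your cohort within an hour.

You can get a lasting lesion by contact alone. Tape a 3 cm length of 0.8 mm wire to your pencil with insulating tape, having buffed its end round. Keep to that diameter, because 2 mm leaves so little room that most rats die of aortic bleeding.

Enter the third right intercostal space and hold the auricle away with a cotton swab. Let the wire sit between the fat pad and aorta, neither piercing muscle nor brushing the artery. Use coagulation mode, 20 W, for 5 seconds. If there is no block after a minute, give one more application. Monitor closely for two hours.

Success elsewhere has been uneven, so assess your first few rats before committing the rest. Take five-minute ECGs on days 7, 14 and 28, and check nodal fibrosis with trichrome against unpowered shams.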